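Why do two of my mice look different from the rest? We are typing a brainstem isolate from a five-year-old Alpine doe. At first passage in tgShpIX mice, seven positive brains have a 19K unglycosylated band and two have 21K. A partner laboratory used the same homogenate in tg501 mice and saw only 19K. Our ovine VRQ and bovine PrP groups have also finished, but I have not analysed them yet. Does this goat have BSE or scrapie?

Most people would first take a majority vote on the bands and blame the odd two on contamination. Neither move is justified. Pure goat BSE can give 21K in a minority of tgShpIX mice, very roughly one in six. Uniform 19K in tg501 does not predict tgShpIX, although both express the same ARQ PrP. Expression level or genetic background might explain that. Scrapie can also give 19K, so your majority settles nothing.

Your unanalysed groups hold the most useful information. Make sure they received that same homogenate, and get BSE and scrapie reference data for each line. Blot every positive brain separately and tabulate 19K, 21K and mixed patterns. With any 19K present, BSE remains possible.

Next, work out this quantity for the ARQ, VRQ and bovine lines:

Transmission efficiency = (positive mice / evaluable mice) × survival score.

Negatives that died before day 100 are not evaluable. The score comes from mean survival among positives: under 200 days earns 1.00, 200–299 earns 0.83, 300–399 earns 0.67, 400–499 earns 0.50, 500–599 earns 0.33, and anything longer earns 0.17.

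If VRQ comes out lower than both of the others, call the profile BSE-like. For orientation, expect BSE near 0.2 in VRQ and around 0.7 to 0.8 in the other two, but go by the ordering.

Then look at your bovine PrP blots. A dominant diglycosylated band backs BSE, whereas much less glycosylated 19K material backs scrapie. RIII mice provide a further check, with 19K expected from BSE and 21K even from CH1641-like scrapie.

You can exclude BSE only if the efficiencies and blots both say scrapie. If they disagree, or every line transmits poorly, report an inconclusive result. The BSE expectations come from a single isolate, so verify them against your controls. Low titre can skew the ordering, and nobody should assume this works for BSE and scrapie mixtures.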